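More parasite-positive cats after a change of extraction method might suggest spreading infection. But washing faeces in chloroform and methanol reduces PCR inhibitors, so it can uncover DNA that was there all along.

Similarly, replacing dichloromethane with octanol when preparing blood raises the signal in an enzyme assay for oxidised glutathione, probably because less solvent dissolves and reaches the enzyme. In either case, a change in preparation can pass for biology.

Now consider your analysis.

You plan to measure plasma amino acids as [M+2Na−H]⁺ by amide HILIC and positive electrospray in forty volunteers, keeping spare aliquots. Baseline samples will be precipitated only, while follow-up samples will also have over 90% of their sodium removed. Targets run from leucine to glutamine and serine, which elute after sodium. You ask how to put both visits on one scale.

Your visits differ in what accompanies the analyte into the detector. Sodium interferes with the spray as those contaminants do with enzymes, so follow-up samples may respond better. But it also forms your ions, so no single correction will serve, and you could report a false shift in amino acid balance.

Desalting can raise these adducts for polar amino acids after sodium, probably because suppression constrains them more than sodium supply. It lowers only the earliest, least polar ones. Scaling everything up for lost sodium would therefore exaggerate a spurious glutamine increase. Prepare spare aliquots from both visits by one method, run each volunteer's pair together, and calibrate each amino acid separately in identically processed plasma.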